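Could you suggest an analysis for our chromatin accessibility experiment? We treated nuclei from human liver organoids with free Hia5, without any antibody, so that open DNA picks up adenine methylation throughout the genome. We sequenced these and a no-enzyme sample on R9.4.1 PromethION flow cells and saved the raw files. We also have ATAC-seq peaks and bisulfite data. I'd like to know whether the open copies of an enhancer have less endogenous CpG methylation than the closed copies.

Most people would start with Megalodon's all-context model to get both marks at once. However, free Hia5 poses the same difficulty as tethered Hia5. Your open copies are rich in 6mA, which perturbs the signal and sharply degrades that model's CpG calls, so you would be comparing badly measured molecules with well measured ones.

Give the CpGs to Nanopolish instead. Its hidden Markov model copes even though it ignores adenine methylation. After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. Accept log-likelihood ratios from 1.5 upward as methylated and from −1.5 downward as unmethylated, discarding the middle.

Measure accessibility separately with nanoHiMe, in windows near 50 bp. Try cutoffs around a strict starting value of 32, weighing detection within ATAC peaks against background in your no-enzyme sample. Then pair the results by read ID and location.

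This advice rests on limited R9.4.1 evidence, so check correlation and average signed difference against your bisulfite values, treating peaks and the remaining genome separately. Good overall agreement won't vouch for your enhancers.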